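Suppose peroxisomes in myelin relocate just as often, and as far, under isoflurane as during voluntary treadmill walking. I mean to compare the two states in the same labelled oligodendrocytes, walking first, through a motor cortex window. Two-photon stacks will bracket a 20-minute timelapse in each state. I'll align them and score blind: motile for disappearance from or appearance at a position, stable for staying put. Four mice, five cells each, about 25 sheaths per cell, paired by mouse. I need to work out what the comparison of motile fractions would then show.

The score depends on how many peroxisomes change position between stacks. The interval is 20 minutes in both states and the cells are the same, so equal relocation should give equal scores.

One mover could be counted twice, as a disappearance here and an appearance there. If 10 of 100 moved and all were counted twice, I would score 20 motile against 90 stable, or about 18%. To create a difference, though, double counting would have to be commoner in one state. With moves equally frequent and equally long in the same sheaths, both states share the inflation. It affects the absolute value and leaves the comparison intact.

I'll calculate one fraction per mouse per state and report the four paired differences with their mean and confidence interval, since the roughly 500 sheaths are nested within four animals.

The comparison should show similar motile fractions during walking and under isoflurane, with paired differences scattered around zero and no evidence that state changes peroxisome relocation.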